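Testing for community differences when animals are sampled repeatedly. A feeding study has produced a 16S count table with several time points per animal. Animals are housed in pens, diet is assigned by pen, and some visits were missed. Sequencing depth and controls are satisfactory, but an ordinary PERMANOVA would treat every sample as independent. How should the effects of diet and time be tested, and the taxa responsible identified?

Test diet with pens as the replicates, test time within animals, and identify taxa with mixed models that include both pen and animal.

For diet, use Aitchison distance, with Bray-Curtis as a sensitivity check. Average the centred log-ratio (CLR) profiles into one per pen, first within each visit and then across the post-baseline visits that all pens share, and run PERMANOVA on those, respecting any blocking. Check how many pens you have: with two diets and three pens each, the smallest possible p-value is 0.1, and with four each it is about 0.03. With one pen per diet, the comparison can only be descriptive.

For time, use the individual samples in adonis2, fitting animal before visit with sequential tests and permuting within animals. This tolerates missed visits, though it is approximate if neighbouring visits are strongly correlated. The same permutation scheme cannot test diet, which never changes within an animal. For diet by time, calculate each animal's CLR change from baseline, average by pen and visit, join each pen's visits into one row, and permute diets among pens. Check betadisper too, since differences in spread can look like shifts.

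For taxa, keep those present in at least 10 to 20% of samples and fit diet * visit + (1 | pen) + (1 | animal), with unique animal IDs and visit as a factor. Add a pen-by-visit random effect where estimable, because penmates fluctuate together. I'd use LinDA, while MaAsLin 3 is useful if presence and absence also matter. Control the false discovery rate with Benjamini-Hochberg and report effect sizes with intervals, remembering that these come from relative abundances. If the models won't converge, analyse pen-by-visit means with a random pen effect.

Keep animals with missed visits and don't impute, but check whether the gaps relate to illness or diet. Finally, plot each hit over time with one line per pen, which quickly exposes effects driven by a single pen.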